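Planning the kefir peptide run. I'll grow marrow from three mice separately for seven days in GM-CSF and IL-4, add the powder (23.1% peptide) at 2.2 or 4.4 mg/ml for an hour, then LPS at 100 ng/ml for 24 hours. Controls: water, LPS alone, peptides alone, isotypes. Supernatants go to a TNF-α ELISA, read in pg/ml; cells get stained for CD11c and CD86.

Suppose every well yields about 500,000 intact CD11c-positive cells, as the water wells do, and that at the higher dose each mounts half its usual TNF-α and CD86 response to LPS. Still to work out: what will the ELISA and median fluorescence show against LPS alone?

The top dose is a lot of material: 4.4 mg/ml of powder is about 1 mg/ml of peptide, with roughly 3.4 mg/ml of other solids. Could that simply kill cells and pass for suppression? The ELISA measures the whole well's output, so losing half the cells early would also halve the reading. But that requires fewer or damaged cells in the treated wells, and here every well yields about 500,000 intact CD11c-positive cells, the same as with water. Median fluorescence is also a per-cell measurement, taken on that intact population. Cell loss therefore contributes nothing appreciable, and both readouts will follow the change in response per cell.

For the ELISA, the same number of cells each releasing half as much into the same volume gives about half the LPS-induced TNF-α. Water wells should sit near the bottom of the standard curve, so the high-dose wells will read close to 50% of LPS alone. As an illustration, 4,000 pg/ml would fall to about 2,000 pg/ml, with supernatants diluted into the assay's range.

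For CD86, the histogram of the CD11c-positive gate will shift left from the LPS position, and the median will land about halfway between the water and LPS values. Unstimulated cells already express some CD86, so the raw median will be more than half that of LPS alone. If water gave 1,000 units and LPS 5,000, the high dose would give about 3,000. Subtracting the water value recovers the 50% reduction.

Absolute values will vary among the three mice, so I'll compare each culture with its own LPS wells. The lower dose may well be intermediate, though the supposition doesn't fix its size. At 4.4 mg/ml, I expect half the TNF-α and half the CD86 rise, reflecting a weaker LPS response in each cell.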